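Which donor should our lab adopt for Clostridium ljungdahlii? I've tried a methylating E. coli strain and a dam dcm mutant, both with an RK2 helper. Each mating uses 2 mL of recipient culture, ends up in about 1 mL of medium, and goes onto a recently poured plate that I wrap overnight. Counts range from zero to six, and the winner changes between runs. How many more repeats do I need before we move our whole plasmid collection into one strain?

Fix the mating before adding repeats. A millilitre on fresh, wrapped agar keeps the cells wet, which suppresses transfer, probably by letting the partners drift apart. You also have about twenty times too few recipients. With counts that low, chance and plate moisture can pick your winner.

Pour one batch of rich, nonselective 1.5% agar and dry it for days: either two weeks of ageing or one to two days inverted and unsealed at 37 °C. Equilibrate it anaerobically. For each mating, pellet 40 mL of recipient (OD600 0.2–0.3), and add anaerobically washed cells from 40 mL of donor and 10 mL of helper. Keep the whole mixture near 100 µL. Spread it and leave it unwrapped in the chamber at 37 °C for 12–20 hours so that it dries fully, then select in low-melting agarose.

Run both donors in triplicate from one recipient culture and rank them by transconjugants per recipient. Add a fresh-plate control, since the size of the drying benefit isn't well established. Dam and Dcm seem to matter little in this species, so your collection may not need moving.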